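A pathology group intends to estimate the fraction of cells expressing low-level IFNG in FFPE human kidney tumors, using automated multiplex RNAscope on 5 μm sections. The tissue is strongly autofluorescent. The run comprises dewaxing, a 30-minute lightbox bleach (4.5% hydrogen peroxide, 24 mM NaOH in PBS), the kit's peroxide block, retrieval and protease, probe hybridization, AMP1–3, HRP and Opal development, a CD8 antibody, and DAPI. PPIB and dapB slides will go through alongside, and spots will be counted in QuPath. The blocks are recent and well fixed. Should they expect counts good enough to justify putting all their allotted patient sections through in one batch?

Recent, well-fixed blocks make poor starting RNA unlikely, and automation should keep handling uniform. Strong autofluorescence also gives a real reason to bleach, since background could hide faint spots or be counted as signal. However, this bleach exposes the sections to alkaline peroxide under bright light for half an hour before any probe has bound. Alkali cleaves RNA and peroxide oxidizes it, and fixation cannot be relied on to prevent either. The kit's own peroxide block is little reassurance, because it is a brief step without the added sodium hydroxide.

The controls differ from the target in a way that matters here. PPIB is much more abundant than low-level IFNG, so it could lose a large share of its spots and still look positive, while a cell with one or two detectable IFNG transcripts drops to zero. That directly lowers the fraction being estimated. The dapB slide would look clean whether or not RNA survived, and CD8 and DAPI report on protein and DNA. The run could therefore look acceptable while undercounting badly. Even an obvious PPIB failure would arrive after all the patient sections had been spent.

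The extent of the loss is uncertain, but a few spare sections can measure it. They should run adjacent sections from a comparable tumor with some IFNG expression, with and without the bleach, comparing PPIB spots per cell and the IFNG-positive fraction, with dapB in both arms. Reading the probes in a far-red channel, where autofluorescence is usually weaker, should keep the unbleached arm countable.

They should not commit the full batch yet. If counts hold up after bleaching in that comparison, they can proceed as planned. If counts fall, they should drop the bleach and run the patient sections with IFNG in the far-red channel, subtracting or unmixing the remaining autofluorescence.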